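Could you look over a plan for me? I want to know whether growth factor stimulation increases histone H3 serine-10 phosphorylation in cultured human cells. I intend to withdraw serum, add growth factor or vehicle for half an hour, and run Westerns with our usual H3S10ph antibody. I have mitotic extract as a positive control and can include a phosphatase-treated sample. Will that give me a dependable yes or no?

Run an H3K9me2S10ph antibody, such as Millipore 05-1354, beside your usual one on the same lysates. It detects phosphorylated serine 10 when the adjacent lysine 9 is dimethylated. In serum-starved IMR90 fibroblasts, that form accounts for the detectable rise after 30 minutes of EGF, and at least one conventional antibody, Active Motif 39253, cannot bind it.

Your controls would give no warning of this. Mitotic extract and phosphatase treatment show that an antibody detects phosphorylation, without showing that it detects every phosphorylated form.

It isn't established that the dual mark dominates in other cells or conditions. Findings also vary among laboratories, with some detecting growth factor–induced H3S10ph, so test your own system as follows.

1. Validate the two antibodies. Prepare a nitrocellulose strip for each with unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides, using 0.5 and 1 µg spots. Confirm that the new antibody picks out the doubly modified peptide, and see which phosphopeptides yours binds.
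2. Prepare replicate vehicle and stimulated cultures. For reference, IMR90 cells respond to 750 pM EGF for 30 minutes after about 24 hours of starvation.
3. Verify that the groups have matching cell cycle profiles, because the signal from mitotic cells can overwhelm the one you want.
4. Probe every lysate with both antibodies. You still need your usual one, as the dual-mark reagent cannot see S10ph on its own.
5. Correct each band for a loading control and express it relative to the vehicle mean for that antibody. A darker band with one antibody than with the other says nothing about which form is more abundant.

A reproducible increase with either probe gives you a yes. If it appears only with the dual-mark probe, your usual antibody is overlooking the response. Order the second antibody and the peptides now, and make your call with both blots in front of you.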